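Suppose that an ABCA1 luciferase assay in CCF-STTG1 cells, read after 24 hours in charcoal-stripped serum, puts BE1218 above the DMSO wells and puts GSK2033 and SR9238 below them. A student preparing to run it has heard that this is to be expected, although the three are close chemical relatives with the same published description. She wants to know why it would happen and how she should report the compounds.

The split is real in this assay, but its cause is unsettled. Start from what produces the light. Vehicle wells report basal promoter activity, including any LXR stimulation by the cells' own sterols. An added ligand raises the signal if the receptor it occupies is more active than at baseline, and lowers it if the receptor is less active. Neither a scaffold nor an "inverse agonist" label fixes that comparison.

With purified receptor, BE1218 recruits the coactivator SRC1 as fully as T0901317 and strongly prefers LXRβ. GSK2033 and SR9238 recruit none, and they block recruitment by 24-hydroxycholesterol at LXRβ. Coactivator recruitment may therefore set the direction, although basal LXR activity could also matter for BE1218. The two suppressors might be opposing endogenous sterols, so a falling signal doesn't prove inverse agonism.

Since each reading is baseline plus a ligand's effect, subtract the baseline and scale the remainder: 100 × (compound − vehicle)/(T0901317 maximum − vehicle). This works whichever explanation is right. She should run concentration curves and, with the expected signs, report BE1218 as a partial agonist and the others as suppressors of this reporter.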